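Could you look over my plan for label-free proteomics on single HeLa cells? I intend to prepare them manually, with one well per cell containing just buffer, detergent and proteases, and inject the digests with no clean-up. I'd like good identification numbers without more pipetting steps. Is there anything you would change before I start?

Yes, put 250 µM dithiothreitol (DTT) in that mix. In hand-prepared HeLa digests like yours, you miss the cysteine peptides unless you reduce them. DTT brings them into view without alkylation, for around a fifth more precursors in total. Acidify after digestion, keep everything cold until injection, and leave cysteine unmodified in the search, because fixed carbamidomethylation would hide them again. Not every lab sees the same result, so run some wells without DTT alongside and compare the counts. Make the DTT version your standard recipe.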